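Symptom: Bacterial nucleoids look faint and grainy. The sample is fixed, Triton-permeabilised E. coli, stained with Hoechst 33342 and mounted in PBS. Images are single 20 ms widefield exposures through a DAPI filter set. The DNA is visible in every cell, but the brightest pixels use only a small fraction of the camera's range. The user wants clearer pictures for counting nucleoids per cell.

Blaming the PBS would misdiagnose a probable underexposure. Buffer does cost photons in single-molecule PAINT with Hoechst conjugates of JF503, JF549 or JF646, which are brighter in 100 mM Tris, 100 mM cysteamine and 10 mM NaCl at pH 8.0. Hoechst 33342 carries no rhodamine, however, so that advice gives no reason to remount this sample. Keep the PBS. Check the focus and lamp, then lengthen the exposure until nucleoids stand well above background without saturating. Apply those settings to fresh fields and count as usual.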